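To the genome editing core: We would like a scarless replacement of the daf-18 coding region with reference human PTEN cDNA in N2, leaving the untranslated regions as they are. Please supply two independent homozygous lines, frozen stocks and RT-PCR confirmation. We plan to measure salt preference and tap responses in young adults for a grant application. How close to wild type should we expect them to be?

Thank you for the request. It changes what a gene encodes while counting on the remaining sequences to keep its output adequate. Hybrid genes don't always oblige, and the usual quality checks stop at RNA, so a line can pass them all and still lack the function.

With PTEN between the daf-18 promoter and 3′ UTR, expect full-length transcript, salt avoidance and unrescued tap responses in both lines. Inadequate protein is a reasonable guess at the cause, but no more than that. Your application would appear to show that the human protein is inactive in worms, when a single copy can move both behaviors toward wild type.

We propose building the version that does so. It keeps the daf-18 promoter, followed by GFP::T2A, in-frame PTEN with a stop codon, and the unc-54 3′ UTR. A loxP-flanked neomycin resistance and pharyngeal GFP cassette remains downstream. It isn't scarless, but we can't tell you which addition is safe to drop. We would also supply a null made with the same guide and arms. Assay the two with N2 on the same day, and allow for partial rescue in your proposal.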